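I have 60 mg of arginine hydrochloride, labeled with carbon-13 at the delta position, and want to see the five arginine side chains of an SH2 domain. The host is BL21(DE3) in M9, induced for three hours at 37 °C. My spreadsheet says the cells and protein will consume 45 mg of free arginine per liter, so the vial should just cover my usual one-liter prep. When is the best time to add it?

**Best answer:** Add it at an OD600 of about 0.6, 30 minutes before induction, but put it into 500 mL.

The volume matters most here. Dividing your 60 mg of hydrochloride by 1.2 gives 50 mg of free arginine. In a liter, that matches your spreadsheet, but consumption estimates understate the necessary dose by about half, even though arginine inhibits its own production. Labeling is sigmoidal in concentration. Little gets in up to about 40 mg/L, whereas 80–120 mg/L should give more than 85%. At 50 mg/L you would be near the bottom of the steep rise. Half a liter puts you at 100 mg/L, and the better labeling should outweigh the lost protein.

Not every lab sees the same response, so verify yours. Record 1H–13C HSQC spectra of your sample and a concentrated unlabeled one. Take the labeled-to-reference height ratio R for each arginine Cδ–Hδ peak, and the mean ratio s for the methyl peaks. The average of 0.011 × R/s is your approximate labeled fraction.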